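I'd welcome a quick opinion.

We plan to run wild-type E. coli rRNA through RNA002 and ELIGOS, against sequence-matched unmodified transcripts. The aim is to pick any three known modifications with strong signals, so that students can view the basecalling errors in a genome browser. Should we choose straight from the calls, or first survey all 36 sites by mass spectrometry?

Sequence variants can masquerade as modifications, but your matched transcripts cover that. You would be working from an incomplete inventory, which misleads people when they take undetected to mean absent. This workflow can, for unknown reasons, miss m6A1618 while finding m6A2030. Labs differ on this, so anyone claiming a loss should check that site in their own wild type.

You, however, need just three positive examples. An overlooked site never enters your selection, and can't make a visible one less useful.

Choose straight from the calls. Start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and take three strong signals at well-separated known sites.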